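A reagent that cannot get through a covering makes whatever lies beneath look unresponsive. I met this twice in today's reading.

Arabidopsis plants lacking jasmonate hormone are sterile, and can stay sterile even when sprayed with its active form. The polar compound possibly never reaches the anthers inside closed buds. Finding it in whole flowers doesn't prove that it got there.

In viability PCR, a dye enters dead cells and stops their DNA from amplifying. Some dead Halobacterium cells still count as alive, partly because brine weakens the dye, and probably also because their protein coat obstructs it. Loosening the coat helps.

In both, adding the reagent is no guarantee of delivering it. Now for my own job.

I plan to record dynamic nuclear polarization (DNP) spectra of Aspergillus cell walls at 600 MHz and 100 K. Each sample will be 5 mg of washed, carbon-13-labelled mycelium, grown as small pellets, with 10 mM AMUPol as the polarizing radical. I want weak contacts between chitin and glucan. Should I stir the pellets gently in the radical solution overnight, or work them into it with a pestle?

Again I am applying something from outside to a tightly packed target, and whatever it misses won't respond. The radical is my hormone or dye, and the dense, partly hydrophobic wall is probably my bud or coat. I could easily take missing cross peaks for missing contacts. But I can't dismantle this barrier chemically, since it is what I want to study.

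The remedy has to come from experience with mycelium, so far limited to one species. Mixing can give no enhancement however long it lasts, whereas grinding gives about 30-fold.

So I'll use the pestle, grinding each sample for 10–15 minutes in 50 µL of the AMUPol, made fresh in d8-glycerol/D2O/H2O (60:30:10). To watch for damage, I'll compare conventional spectra before and after. Then I'll measure the microwave on/off ratio on the wall's anomeric peaks at 99–105 ppm, and regrind if only the glycerol is well enhanced.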